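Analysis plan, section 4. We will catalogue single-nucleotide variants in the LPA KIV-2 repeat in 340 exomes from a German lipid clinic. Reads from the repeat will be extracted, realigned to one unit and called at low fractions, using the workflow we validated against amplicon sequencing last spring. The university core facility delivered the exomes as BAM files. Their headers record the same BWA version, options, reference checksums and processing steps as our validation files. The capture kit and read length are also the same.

We will extract directly from the delivered BAMs. Remapping all reads first is necessary when the initial alignment comes from a different or undocumented pipeline, even a supposedly equivalent one. That alignment divides reads between KIV-2 and its nearly identical neighbors, and realignment to one unit cannot undo the division. Here, the headers confirm the pipeline we validated, so remapping would only repeat work already done. We will archive the headers, apply our usual strict boundaries and subtype-specific regions, keep multimapping reads, and proceed to realignment and calling.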